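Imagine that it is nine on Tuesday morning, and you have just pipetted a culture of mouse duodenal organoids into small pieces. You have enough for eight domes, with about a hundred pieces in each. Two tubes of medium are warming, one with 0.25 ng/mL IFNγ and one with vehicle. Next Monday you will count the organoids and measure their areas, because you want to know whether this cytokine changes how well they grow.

Put both tubes away, and feed all eight domes cytokine-free medium. You have just wounded that tissue, and even this small dose would now prevent some pieces from forming organoids. On Monday you would mistake their absence for poor growth, and your vehicle wells could not warn you, because the harm needs both wound and cytokine. After 90 minutes of recovery, this dose no longer costs you organoids. Wednesday morning is comfortably late enough, so count and dose then. Refresh on Friday and remove the IFNγ on Sunday, since a fifth day can deplete stem cells.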